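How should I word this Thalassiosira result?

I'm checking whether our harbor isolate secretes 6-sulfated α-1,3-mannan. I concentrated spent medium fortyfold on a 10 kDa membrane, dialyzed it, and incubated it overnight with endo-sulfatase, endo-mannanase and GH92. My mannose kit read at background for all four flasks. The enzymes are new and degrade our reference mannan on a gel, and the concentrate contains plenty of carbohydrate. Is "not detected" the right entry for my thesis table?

Best answer: Write "inconclusive" for now. Your membrane kept the other secreted polymers too, and enzymes that work on reference mannan can fail completely in such exudate. The inhibitor is unknown and the evidence is thin, so compare your concentrate with a purified portion.

Put about 200 mL of filtered medium on an anion exchanger. Start with a 1.35 M NaCl wash and a 2.5 M elution, but keep every salt step and find the mannose-rich ones by acid hydrolysis, since your isolate is new. Desalt those and repeat the digestion in 10 mM MOPS, pH 7.5, containing 0.5 M NaCl and sea salts, alongside a boiled-enzyme control.

Your kit would also miss a successful digest, because those enzymes mostly make mannose-6-sulfate. Either add an exo-acting mannose-6-sulfate sulfatase first or switch to the PAHBAH reducing-sugar assay.

If you still see nothing, spike reference mannan into both the purified fraction and buffer. Similar signal gains justify "not detected," while a weaker gain in your fraction means it needs more cleanup.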